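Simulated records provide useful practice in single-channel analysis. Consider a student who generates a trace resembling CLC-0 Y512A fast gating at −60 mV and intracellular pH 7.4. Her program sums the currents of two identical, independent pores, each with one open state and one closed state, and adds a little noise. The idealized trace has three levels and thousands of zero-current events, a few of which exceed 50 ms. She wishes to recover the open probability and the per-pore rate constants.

In a real Y512A patch, the shared slow gate closes frequently, sometimes briefly enough to be mistaken for fast gating. Such records require removal of zero-current events longer than about five fast closed-time constants. The student's program, however, contains only two independent two-state pores. It has no slow gate, so every zero-current event belongs to fast gating and the whole record should be analyzed.

The occasional long closure is expected. In an exponential distribution with a 10 ms mean, about 0.7% of events exceed 50 ms. Deleting them would discard valid closed time and slightly inflate the opening rate.

She should total the time Tᵢ spent with i pores open and count the transitions Nᵢⱼ from level i to level j. The open probability is (T₁/2 + T₂)/(T₀ + T₁ + T₂). The opening rate is (N₀₁ + N₁₂)/(2T₀ + T₁), and the closing rate is (N₂₁ + N₁₀)/(2T₂ + T₁). Provided that the dwells are well resolved, these estimates should match her inputs within sampling error.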